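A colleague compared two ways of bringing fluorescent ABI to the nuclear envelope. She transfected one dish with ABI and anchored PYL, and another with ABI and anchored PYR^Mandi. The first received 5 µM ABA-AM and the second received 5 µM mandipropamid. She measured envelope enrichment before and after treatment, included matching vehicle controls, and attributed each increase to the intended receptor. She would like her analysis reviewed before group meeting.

Dosing high and crediting the intended receptor can mislead when PYL and PYR^Mandi share a cell, because micromolar ABA-AM also weakly activates the engineered receptor. In her experiment, however, the receptors occupy separate dishes, and PYR^Mandi never encounters ABA-AM. Her attribution is sound, and selectivity gives her no reason to reduce either dose. She should proceed by dividing background-subtracted envelope intensity by cytosolic intensity, subtracting each cell's pretreatment ratio, and comparing that change with the matching vehicle control.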